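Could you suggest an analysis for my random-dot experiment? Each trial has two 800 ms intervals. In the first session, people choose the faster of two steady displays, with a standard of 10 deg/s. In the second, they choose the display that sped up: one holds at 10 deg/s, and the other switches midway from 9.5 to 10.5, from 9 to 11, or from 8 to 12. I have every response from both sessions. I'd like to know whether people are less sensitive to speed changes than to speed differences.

The customary score is the whole jump divided by its starting speed, but that would build a deficit into your results. People can solve your 9-to-11 trial just by comparing the final 11 with the steady 10. With unchanged sensitivity, whole-jump thresholds come out about 1.4 to 2 times higher, depending on strategy, and dividing by 9 exaggerates this.

Code your levels as (end speed − 10)/10, giving 0.05, 0.10 and 0.20. Code the first session as (test speed − 10)/10. Fit both and compare each person's thresholds at 75% correct. Claim a deficit only if it survives on this scale.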